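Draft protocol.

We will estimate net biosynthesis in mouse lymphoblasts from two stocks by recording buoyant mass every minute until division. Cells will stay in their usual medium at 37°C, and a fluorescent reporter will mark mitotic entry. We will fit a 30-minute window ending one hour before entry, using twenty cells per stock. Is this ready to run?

Comments. Reading a whole-cell weight as synthesis invites the question of what else adds to it, since any second contributor inflates the estimate. Assays of respiratory complex I suffer this when a co-purified enzyme consumes the same substrate. In early mitosis, swelling can likewise steepen the mass slope, possibly through ion uptake, even as translation rises.

That error requires mitotic swelling within the fitted interval. Your window closes an hour before mitosis begins, so the swelling has not started and cannot contribute. There is no need for a swelling inhibitor or its accompanying translation control. Go ahead as drafted.

1. Align each trace to mitotic entry.
2. Fit mass from 90 to 60 minutes before entry.
3. Divide each slope by the window's mean mass, and compare the stocks.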